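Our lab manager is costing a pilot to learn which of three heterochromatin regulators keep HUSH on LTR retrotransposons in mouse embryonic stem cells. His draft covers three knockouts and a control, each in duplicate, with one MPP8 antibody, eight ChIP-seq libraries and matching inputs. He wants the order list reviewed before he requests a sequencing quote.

The order has nothing for TASOR, the defining HUSH subunit, although the question concerns LTRs. MPP8 is shared, and in WDR82-knockout mouse embryonic stem cells its signal, scaled to total reads, increases at HUSH-bound IAPEz elements as TASOR declines. Loss then reads as gain. His knockouts may behave differently, but MPP8 alone would leave HUSH at LTRs and TRIM28-bound sites unanswered. He should budget for tagging endogenous TASOR, which avoids its problematic antibodies, plus a tag antibody and TASOR ChIPs for control and knockouts alike. Request the quote for sixteen ChIP libraries plus inputs, and judge HUSH by TASOR.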